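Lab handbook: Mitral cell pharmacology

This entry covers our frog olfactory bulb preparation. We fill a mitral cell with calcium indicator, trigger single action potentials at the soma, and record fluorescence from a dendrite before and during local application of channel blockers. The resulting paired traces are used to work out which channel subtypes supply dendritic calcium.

1. Image voltage at the same site under every blocker, because 1 − drug/control assumes an unchanged spike.

2. If the spike shrinks, leave the share unassigned, since other channels probably open less. T-type blockers can shrink it in mouse layer-5 proximal dendrites.

3. If it widens early or calcium rises, apply 1 μM iberiotoxin first and calculate 1 − (both drugs)/(iberiotoxin alone) for that broadened spike. In those mouse dendrites, N-type block raises calcium by reducing BK potassium current.

4. Recheck at each new location, because evidence is mixed and effects may differ in size and direction.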